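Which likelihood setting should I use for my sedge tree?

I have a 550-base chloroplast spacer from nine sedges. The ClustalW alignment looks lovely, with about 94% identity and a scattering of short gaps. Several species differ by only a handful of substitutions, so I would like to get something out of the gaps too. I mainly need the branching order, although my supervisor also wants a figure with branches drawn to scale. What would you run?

For branching order, start with gaps as missing data.

A column-by-column indel model helps when the columns are right. ClustalW, however, tends to squeeze unrelated residues into shared columns. The model takes them as homologous and, being allowed only one insertion per column, explains them with events that never happened. At your identity, that can wipe out its benefit and leave it a few percent behind. Identity and gap content may hardly move, so a lovely alignment is no guarantee.

You can test the choice as follows.

1. Tabulate your gap lengths. The model counts each gapped position separately, so mostly three-base gaps can nearly remove its gain, and a tail of long gaps can make it lose even with perfect columns.
2. Simulate many families on known trees, matching your taxon count, sequence length and gap lengths. Save the true alignments.
3. Remove the gaps and realign with your exact ClustalW settings. This step matters most, because skipping it flatters the indel model.
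4. Adjust the simulation until identity and gap content match your sedges after realignment.
5. Run both treatments on both versions, recording the fraction of correct topologies.
6. Calculate 100 × (indel − missing) / max(indel, missing), and bootstrap over the simulated trees for an interval.
7. Decide from the realigned value. A negative value favors gaps as missing.

Treat your supervisor's figure as a separate decision. Scale the true and inferred trees to a mean branch length of one and compare their branch score distance. With very short gaps, the indel model can remain roughly a tenth better on that measure after realignment.

This advice rests on one single-residue model, one aligner and small simulated trees. A margin of a few percent says little about which of your two actual sedge trees is right.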